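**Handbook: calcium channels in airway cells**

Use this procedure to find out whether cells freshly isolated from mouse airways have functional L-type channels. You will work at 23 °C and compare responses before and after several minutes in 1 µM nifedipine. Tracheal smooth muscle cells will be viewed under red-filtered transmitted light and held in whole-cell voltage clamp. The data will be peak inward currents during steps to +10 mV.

Nifedipine alone raises the Fura-2 signal in WI-38 fibroblasts, which confounds pretreatment in that assay. Here you measure smooth muscle current directly, without ultraviolet light, so the standard test applies.

1. Prepare nifedipine fresh and wrap the reservoir in foil, because light degrades it.
2. Record in vehicle first, to establish the control amplitude and any rundown.
3. Apply nifedipine until the current settles, keeping the holding potential constant because block depends on voltage.
4. Subtract the remaining current from the control to isolate the drug-sensitive part, and report that as L-type current.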